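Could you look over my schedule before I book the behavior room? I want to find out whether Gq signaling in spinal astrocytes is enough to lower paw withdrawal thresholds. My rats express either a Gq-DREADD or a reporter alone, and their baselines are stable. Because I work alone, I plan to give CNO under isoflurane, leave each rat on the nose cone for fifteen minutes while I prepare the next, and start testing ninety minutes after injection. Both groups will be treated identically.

Change the dosing step first, because it could erase your effect. Touch and movement early in astrocyte activation appear to push nociceptive synapses toward strengthening, whereas without that input they weaken. On your schedule, I would expect thresholds near baseline at ninety minutes and on later days. Treating both groups identically cannot bring the effect back.

1. Habituate the rats to a restraint you can manage alone.
2. Inject 3 mg/kg CNO intraperitoneally into awake rats of both groups, and release them immediately.
3. Keep handling uniform, and film their activity for at least 15 minutes.
4. Test at 1.5, 4.5, 24 and 48 hours.
5. Subtract the reporter group's mean change from baseline from the DREADD group's mean change.

Expect a mechanical threshold drop that resolves in about two days. If you keep any anesthetized animals, run awake-dosed positive controls beside them, with both vectors in each condition. A quick whiff of isoflurane is untested, so do not assume it is safe. The evidence comes from males, so pilot females separately.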